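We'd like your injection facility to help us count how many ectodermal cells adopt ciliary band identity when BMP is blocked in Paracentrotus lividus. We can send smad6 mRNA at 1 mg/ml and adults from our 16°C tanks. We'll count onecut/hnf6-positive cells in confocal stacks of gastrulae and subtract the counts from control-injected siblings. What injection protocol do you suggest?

Your subtraction assigns every extra cell to the inhibitor's intended target. If a neighbouring process affects the count in the same direction and is inhibited too, the answer comes out too large. Receptor assays can suffer from this: an unlabelled competitor may remove some nonspecific binding along with receptor binding, and the whole drop gets called specific.

In your embryos, BMP excludes band identity dorsally and Nodal excludes it ventrally. Smad6 can suppress both responses, probably because their Smad machinery is related. Your BMP count could then include the whole ventral ectoderm.

We therefore need to establish what our dose blocks before you count. In this species, Smad6 acts selectively on BMP under about 180 µg/ml. Over about 220, it also turns off Nodal targets and onecut/hnf6 occupies all the ectoderm, with uncertain outcomes in between. We propose injecting your batch at 100, 140, 170, 200 and 260 µg/ml, at a fixed volume. From each group, stain swimming blastulae for the direct Nodal target chordin, and gastrulae for msx and onecut/hnf6. Since either block removes msx, chordin decides the matter. We'll inject the embryos for counting at a dose that suppresses msx while leaving ventral chordin in place.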